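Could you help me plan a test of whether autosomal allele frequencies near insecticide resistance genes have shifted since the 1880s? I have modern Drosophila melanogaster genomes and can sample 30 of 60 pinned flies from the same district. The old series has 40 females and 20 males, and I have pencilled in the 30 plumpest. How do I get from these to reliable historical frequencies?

Your historical reads will come from whatever DNA survived while each fly dried on its pin and then aged. Plump flies may stay damp and rot longer, which could explain why females tend to give the poorer genomes even though a 1 mg male often does well. Your shortlist therefore risks more missing sites and fewer countable alleles.

First, change it to all 20 males plus 10 females. The males' single, half-depth X costs you nothing at autosomal loci.

Next, budget for weak libraries. Ten females at a third to a half, plus twenty males at a tenth, makes about five to seven. Keep most of the contingency for the females.

Incubate each whole fly, unshaken, in lysis buffer with proteinase K at 56°C for two hours. Fragments should be near 50 bp, so buy paired 50 bp reads. Do a small run, adjust each library's share by its insert length, mapped fraction and duplication, and then sequence fully.

Genomes short of 10× depth or 80% breadth get more reads if they still have unique molecules. If they remain short, take only the commonest base per site and score that fly as one allele.

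Confirm the sexes from X-to-autosome depth, near 0.5 in males and 1 in females. Experience elsewhere is inconsistent, so see whether autosomal quality really differs by sex within each collecting lot.

Look at singletons too. If their A/T share is well above the modern value of about 55%, suspect deamination and leave them out of any test that depends on rare variants.

Finally, at each site, divide the copies of your allele by (2 × good genomes called + weak genomes called). Use that denominator as the historical sample size when testing against your modern flies.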